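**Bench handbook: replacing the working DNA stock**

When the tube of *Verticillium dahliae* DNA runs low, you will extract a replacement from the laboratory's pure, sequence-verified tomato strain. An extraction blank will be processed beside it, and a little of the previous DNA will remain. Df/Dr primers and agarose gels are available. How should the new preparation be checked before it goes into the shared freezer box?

A Df/Dr band can mislead when you are naming an unknown culture, because *Gibellulopsis nigrescens* can give the same 490 bp product. That unexplained and possibly local problem is why new identifications that matter need a *G. nigrescens* control and an ITS sequence placed in a reference tree. This strain is pure and already verified by sequence, so the ordinary PCR check is enough.

1. Run Df/Dr on the new preparation at the usual template amount, to show that it amplifies under working conditions.
2. Run the previous DNA beside it, so that you can tell a failed reaction mix from a poor extract.
3. Include the extraction blank and a no-template control, to reveal contamination introduced during extraction or setup.
4. Look for 490 bp in both DNA lanes and nothing in either blank. If a blank amplifies, clean up and repeat, because the sample band cannot then be trusted.
5. If the band is present and the blanks are clean, label the preparation and put it into use without further sequencing.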